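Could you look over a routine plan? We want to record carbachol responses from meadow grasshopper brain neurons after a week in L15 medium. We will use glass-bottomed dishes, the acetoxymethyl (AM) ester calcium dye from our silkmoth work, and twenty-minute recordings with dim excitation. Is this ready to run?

One thing is unverified: where the label ends up in these new cells. Getting inside doesn't ensure occupying the right compartment, because that depends on the cell's own transport. A leaf protein can enter chloroplasts yet miss their internal membranes in darkness, probably for want of a light-driven proton gradient.

Your dye must remain cytosolic, or responsive neurons will look sluggish. Cultured migratory locust neurons rapidly lock away and discharge several common AM dyes. I suspect your grasshopper's might too, though kinship doesn't prove it.

Run one pilot first, with Cal-520 AM, which suits locust neurons, beside your silkmoth dye. Load Cal-520 at 8 µM for 90 minutes at 30 °C. Add the ionophore calcimycin at 5 µM to separate dishes at zero and twenty minutes, and proceed with a dye that stays diffuse and responds strongly at both.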